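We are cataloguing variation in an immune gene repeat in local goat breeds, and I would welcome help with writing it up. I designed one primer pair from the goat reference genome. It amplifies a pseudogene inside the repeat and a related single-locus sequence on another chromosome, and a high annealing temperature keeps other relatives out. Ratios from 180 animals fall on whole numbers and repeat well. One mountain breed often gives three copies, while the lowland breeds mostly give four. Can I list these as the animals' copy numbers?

Your primers sit in a pseudogene, were designed from one genome, and anneal under conditions that punish mismatches. A local breed could easily carry an uncatalogued variant that stops one copy amplifying. Four-copy goats would then give a clean three every time.

For now, list "copies detected by this assay" and note that three does not exclude four. Do not raise any calls or claim a breed difference yet.

Next, type animals from every breed, including the tidiest calls, with about three assays that use non-overlapping primer sites and different references. Favour the functional genes. Tabulate signed differences without averaging. If the assays agree, you can report the counts and the difference with confidence.

If the original assay alone reads one lower in some goats, amplify with outside primers, clone and sequence. In a four-copy animal, expect the variant in about a quarter of target clones. Check that those clones fail in your assay while normal ones amplify. Only this testing can tell you how common the problem is in your breeds.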